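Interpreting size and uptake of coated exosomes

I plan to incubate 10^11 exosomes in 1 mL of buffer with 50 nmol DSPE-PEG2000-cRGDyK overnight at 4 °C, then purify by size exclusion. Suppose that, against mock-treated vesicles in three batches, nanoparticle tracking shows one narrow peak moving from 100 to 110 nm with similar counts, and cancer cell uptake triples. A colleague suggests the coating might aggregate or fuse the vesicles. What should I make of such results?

Your colleague's suggestion makes predictions that you can check against these numbers. Fusing two 100 nm vesicles would give one of roughly 125 to 140 nm, depending on whether volume or membrane area is conserved, and widespread fusion would halve the count. Aggregation would also lower counts and add a shoulder or tail. You see neither. A few large clumps could escape tracking, but they would have to carry much of the material to triple uptake, which fits poorly with similar recovery. PEG anchored at the surface also tends to keep vesicles apart, and a PEG2000-peptide layer roughly 4 to 5 nm thick accounts for your shift nicely.

The other thing to follow is the lipid that does not insert. You are adding about 300,000 molecules per vesicle, against roughly 50,000 lipids in its outer leaflet, so most will remain in micelles of around 15 nm. These are too small for tracking to see, but a column suited to exosomes should separate most of them from the vesicles. Any carried over would tend to compete for integrins and reduce uptake. They could inflate the signal if they picked up a lipophilic tracking dye or carried the fluorophore themselves, but a threefold rise would need substantial labelled carry-over. If you use such a label, running lipid and dye without exosomes through the same column will check that.

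I would read the results as individually coated vesicles with improved uptake, and aggregation or fusion is an unlikely explanation. Compare uptake at equal particle numbers and similar label per particle. To attribute the gain specifically to integrin binding, show that it disappears with excess free cRGDyK or with a matching non-binding RAD coating.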